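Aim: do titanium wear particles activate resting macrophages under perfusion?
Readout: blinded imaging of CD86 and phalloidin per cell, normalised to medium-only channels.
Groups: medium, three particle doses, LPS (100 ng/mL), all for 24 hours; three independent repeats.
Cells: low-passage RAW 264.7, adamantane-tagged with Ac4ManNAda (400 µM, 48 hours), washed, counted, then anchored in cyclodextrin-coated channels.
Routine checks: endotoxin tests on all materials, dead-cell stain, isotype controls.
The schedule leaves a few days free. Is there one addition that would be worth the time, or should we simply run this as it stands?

The cells spend 48 hours in 400 µM modified sugar before they meet a particle. Some of that sugar becomes the intended surface tag, but acetylated mannosamine analogues can also release acetate, react with protein thiols and alter normal sialylation. Washing removes free sugar without undoing those effects. The tagged glycans then become tethers that bear the load of flow. Any of this could shift a macrophage away from rest, although it may also be well tolerated.

Such a shift would carry into every channel, including the medium controls, and normalisation would set it to one. A particle response could then reflect primed cells, while a flat result could reflect CD86 and spreading that were already raised. LPS shows that the cells can respond further, but partly activated cells can do that too. Endotoxin, cell death and nonspecific antibody binding are covered by your routine checks, none of which establishes a resting baseline.

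The particles have their own route, and dense titanium can settle in reservoirs or tubing. However, deposits that reach the cells should generally be visible on the microscope you are already using, so gross delivery failure has a fair chance of being noticed. An altered baseline would pass unseen because no group lacks the tag.

I would spend the spare days on one comparison: tagged, anchored cells after 24 hours of medium perfusion against untagged, vehicle-treated cells from the same passage on an ordinary culture surface. Stain them together, image with identical settings and compare unnormalised CD86, giving shape less weight because the surfaces differ. If CD86 is similar, run the experiment as written. If it is clearly raised, reduce the sugar concentration, then the flow if necessary, until the baseline matches before testing particles.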